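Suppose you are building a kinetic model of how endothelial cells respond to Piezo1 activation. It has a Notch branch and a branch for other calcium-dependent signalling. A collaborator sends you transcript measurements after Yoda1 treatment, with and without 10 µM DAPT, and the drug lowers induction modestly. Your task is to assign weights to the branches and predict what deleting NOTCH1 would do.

You will be tempted to make the lost fraction your Notch weight. But DAPT may have turned down both branches, because it can reduce Yoda1-evoked calcium entry by something like 30%. Your model could then predict a knockout effect that does not exist.

That figure has narrow support, so ask for your own measurement. You need fura-2 recordings with identical doses and inhibitor timing. Integrate the baseline-subtracted 340/380 ratio across a fixed window that captures the sustained signal, remove the matching control without Yoda1, and compute 1 − (inhibitor area / vehicle area).

Can you just subtract that from the transcriptional loss? No, because transcription may respond steeply to calcium, or hardly at all.

Instead, request the same experiment with 5 µM GI254023X, which inhibits ADAM10 and can stop Notch1 cleavage with no detectable calcium change. Since ADAM10 has other substrates, add NOTCH1 knockdown. Confirm that both reduce cleaved Notch1 and preserve calcium, and fit your branch to those data. Until they arrive, leave the weight unresolved and allow that it might be zero.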